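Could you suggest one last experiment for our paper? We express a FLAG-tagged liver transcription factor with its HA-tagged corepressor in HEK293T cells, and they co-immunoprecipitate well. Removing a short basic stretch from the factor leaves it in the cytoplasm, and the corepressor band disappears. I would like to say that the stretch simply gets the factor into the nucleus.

The usual move is to fuse a viral nuclear localization signal to the deletion, but restored co-IP would not prove your claim. The added basic signal might replace your stretch in binding, even from a distant site.

Instead, align the native stretch to the four-residue classical monopartite core and change only position three, which matters least to importin. Make an alanine mutant and a milder one, adding no signal. Confirm that both are nuclear, then compare their co-IP with wild type and the deletion. Lost association implicates the stretch beyond import. Retained association shows only that those changes are tolerated.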